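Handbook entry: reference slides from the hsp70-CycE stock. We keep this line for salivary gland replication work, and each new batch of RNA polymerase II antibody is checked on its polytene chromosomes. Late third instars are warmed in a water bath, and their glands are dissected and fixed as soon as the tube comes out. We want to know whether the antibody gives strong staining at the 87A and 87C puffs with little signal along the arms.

A hasty switch to this stock's 35 °C replication protocol could leave more polymerase on the arms and make a good antibody look nonspecific. That milder pulse matters when nuclei must enter S phase together over an hour later, since 37 °C scatters entry, probably through uneven recovery of transcription. These glands are fixed immediately, so recovery plays no part. Use the ordinary shock.

1. Collect wandering third instars, because their large chromosomes spread well.
2. Place them in a damp, ventilated tube and keep them below the waterline, so that all warm evenly.
3. Heat at 37 °C for 30 minutes. This induces the heat shock puffs and suppresses most other transcription, giving the contrast you need.
4. Dissect and fix promptly, because polymerase returns to other genes as larvae recover.
5. Stain some squashes with the new antibody and others with the previous batch, to separate antibody faults from preparation faults.
6. Include unheated larvae, whose chromosomes should show many stained sites. Accept the batch if it matches the old one under both conditions.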